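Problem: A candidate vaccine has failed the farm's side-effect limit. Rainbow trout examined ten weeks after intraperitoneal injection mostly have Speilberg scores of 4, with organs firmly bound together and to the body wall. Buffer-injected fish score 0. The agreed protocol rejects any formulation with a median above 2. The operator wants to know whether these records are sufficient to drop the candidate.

Judging a vaccine by Speilberg score alone is customary, but it can give false reassurance, because trout with low grades may still have pigment, fluid or microscopic fibrin. That weakness matters when low scores are used to claim safety. Here the scores are high, and the clean controls point to the formulation as the cause. Further findings could not cancel those adhesions. Calculate the median, report the number of fish at each grade beside the controls, and reject the candidate under the existing rule.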